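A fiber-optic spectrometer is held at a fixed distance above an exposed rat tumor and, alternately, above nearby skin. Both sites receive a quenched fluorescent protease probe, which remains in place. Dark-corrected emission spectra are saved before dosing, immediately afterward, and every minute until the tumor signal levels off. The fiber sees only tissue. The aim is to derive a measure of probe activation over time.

Light entering the fiber is approximately the sum of emissions from activated probe A, incompletely quenched intact probe U, and tissue T:

I(λ,t) = a(t)A(λ) + u(t)U(λ) + b(t)T(λ).

If U is omitted, its overlap with A makes the fitted activation roughly a(t) + k·u(t), where k measures that overlap. Subtracting the first dosed reading leaves an error of k[u(t) − u(0)]. Pooling therefore overstates activation, while drainage or consumption understates it.

When U and A differ in shape, fitting both can separate them. Freshly dosed skin has a ≈ 0, so its spectrum minus its predose spectrum gives U. Tumor at maximal activation is dominated by activated probe, so the same subtraction there approximates A. Each site's predose reading supplies T. Fix these shapes, solve by nonnegative least squares, and report a(t) minus its predose value.

A shift is not established for every probe or instrument. Check that peak-normalized A and U differ beyond replicate scatter and yield stable weights. Otherwise, use one dye shape with baseline subtraction. Either way, confirm enzyme dependence with an inhibitor.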